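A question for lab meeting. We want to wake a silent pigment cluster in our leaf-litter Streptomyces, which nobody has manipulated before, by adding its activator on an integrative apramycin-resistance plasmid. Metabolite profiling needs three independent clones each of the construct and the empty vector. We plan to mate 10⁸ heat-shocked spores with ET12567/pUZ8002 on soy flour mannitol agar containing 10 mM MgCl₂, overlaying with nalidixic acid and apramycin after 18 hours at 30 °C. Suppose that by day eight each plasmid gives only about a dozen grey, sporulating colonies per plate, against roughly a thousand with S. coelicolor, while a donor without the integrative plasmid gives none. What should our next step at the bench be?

You need three independent clones per plasmid, and each plate offers about a dozen candidates. The thousand from S. coelicolor shows that the donor and conditions work. A wild isolate falling a hundredfold short of a laboratory favourite is unsurprising, so what matters is whether your dozen are real.

A colony here tells you only that something grew under the overlay. Could it be surviving E. coli? Those do not make grey aerial spores. Could it be a spontaneously resistant mutant, or Streptomyces that tolerates apramycin naturally? Either should also appear after mating with the donor lacking the integrative plasmid, and that plate is empty. Thin patches in the overlay would likewise have no reason to spare only the plasmid matings.

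Resistant donor cells might inactivate some apramycin and shelter their neighbours, which your control would not reproduce. But nalidixic acid holds the donor back, and sheltering should give weak, patchy growth more often than discrete sporulating colonies. Ordinary purification on fresh selective agar will remove any such passengers.

Could the activator be toxic, leaving only clones with damaged inserts? Then I would expect fewer colonies with the construct than with the empty vector, and the counts are alike. Nor does grey mean that activation failed, since that is the usual spore colour, and your pigment may need a different medium or more time.

Independence is also within reach. Well-separated colonies on a mating plate should come from separate transfers, provided you avoid small satellites beside older colonies. Raising the efficiency would therefore only buy clones you do not need.

So pick about six well-separated colonies per plasmid now and streak them to single colonies on apramycin with nalidixic acid, keeping each lineage separate. Confirm the integrated plasmid by PCR, including the activator insert where appropriate, then make spore stocks of three of each for profiling. I am quite confident these plates will supply your clones, although whether the activator wakes the cluster remains open.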